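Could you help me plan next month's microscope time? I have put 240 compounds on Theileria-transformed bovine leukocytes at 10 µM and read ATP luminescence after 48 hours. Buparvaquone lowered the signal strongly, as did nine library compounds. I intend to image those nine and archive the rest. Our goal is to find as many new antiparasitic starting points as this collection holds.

Please book enough time for all 240. Your ATP signal comes overwhelmingly from leukocytes, which can keep multiplying for days after losing about as much parasite as buparvaquone removes. Good leads could be among the 231, while your nine could simply be toxic to cattle cells.

1. Repeat the treatment across the collection, including vehicle and 50 ng/mL buparvaquone.
2. Label with DAPI and anti-H3K18me1, plus a schizont surface antibody if available.
3. Record host numbers and parasite nuclei per cell, covering at least 50 cells per condition in each of three runs.
4. Compute 1 − (treated nuclei per cell / vehicle nuclei per cell). Accept reductions exceeding three standard deviations of vehicle, whatever the host does.
5. Plot reduction against relative host count. Hits with normal counts are host-sparing, and those with low counts need toxicity testing on uninfected cells.
6. Confirm at lower doses and in a second infected line, checking that the schizont itself has shrunk.

Meanwhile, mark the 231 as having unchanged host viability and undetermined antiparasitic activity.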